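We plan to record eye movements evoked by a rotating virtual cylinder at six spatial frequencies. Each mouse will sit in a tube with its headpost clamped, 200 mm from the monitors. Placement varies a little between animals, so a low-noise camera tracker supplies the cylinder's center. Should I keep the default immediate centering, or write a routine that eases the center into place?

A display tied to head position raises the question of whether animal and display can drive each other. With a freely moving mouse they can. A rapid shift enlarges the stripes on one side, probably resembling a looming object, and the mouse's startled movement shifts the cylinder again. That is why such rigs need recentering slowed and tuned on live behavior.

The cycle requires the animal's reaction to change the tracked position, however, and your headpost is clamped. The mouse can move its eyes or shuffle in the tube, but neither moves its head. Once the tracker has located it, the center will stay where it is, and an easing routine would have nothing to ease.

Keep the default. Mount the mouse, let the software center the cylinder, and run your six frequencies.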